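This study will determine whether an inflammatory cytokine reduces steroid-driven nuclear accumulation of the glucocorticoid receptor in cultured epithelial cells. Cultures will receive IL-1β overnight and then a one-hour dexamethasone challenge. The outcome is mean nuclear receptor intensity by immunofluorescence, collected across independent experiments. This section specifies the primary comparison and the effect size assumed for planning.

The conventional comparison challenges pretreated cells in steroid-only medium, which withdraws the cytokine and can erase measurable inhibition within the hour. Our primary comparison will therefore be IL-1β before and during challenge versus steroid alone. Pretreatment-only and co-treatment-only arms will receive identical medium changes. Each arm will be reported as 100 × its nuclear intensity / steroid-only nuclear intensity. We assume about 70% for continuous exposure and about 100% for either single phase. Because support for these values is limited, a null washout result will be interpreted only if continuous exposure shows inhibition.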